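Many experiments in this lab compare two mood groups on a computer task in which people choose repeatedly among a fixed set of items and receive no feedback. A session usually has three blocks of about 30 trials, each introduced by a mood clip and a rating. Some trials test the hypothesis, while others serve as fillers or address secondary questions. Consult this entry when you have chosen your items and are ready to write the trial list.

Dividing hypothesis trials evenly among the blocks may yield an effect a third to a half too small.

1. Put them in block one, because later clips can refresh ratings without restoring mood's influence on choices.

2. Start block two with any overflow, because further delay probably weakens the effect more.

3. Preregister the first-block group contrast, so that later trials cannot dilute your main test.

4. Pilot with hypothesis trials in every block and plot the choice differences, because evidence for the decline is slim and ratings cannot reveal it.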